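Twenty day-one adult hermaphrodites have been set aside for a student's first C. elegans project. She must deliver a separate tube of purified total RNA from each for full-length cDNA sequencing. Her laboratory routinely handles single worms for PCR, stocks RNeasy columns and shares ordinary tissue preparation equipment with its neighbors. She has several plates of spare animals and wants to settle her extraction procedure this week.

**1. How should she open the worms?**

She should bead-mill them intact, with no predigestion. As a starting point, each washed worm goes into 350 µL of RLT containing 1% beta-mercaptoethanol and a 5 mm RNase-free steel bead. She mills immediately at room temperature, twice for 2 minutes at 20–30 Hz, reversing the rack between runs. After a 3-minute full-speed spin, she mixes the supernatant with an equal volume of 70% ethanol and column-purifies it.

**2. Why not soften them in the PCR lysis buffer first?**

Warm incubation with detergent and proteinase K can badly fragment RNA, even if milling and a column follow. It recovers no more RNA than milling alone, and concentration readings conceal the damage.

**3. How can she verify the procedure?**

Support for it rests mainly on pooled animals, since individuals yield too little for reliable integrity scores. She should first run triplicate pools of about 30 spares, seeking an RNA Quality Number of 8 or higher, and later check each individual's cDNA length and gene-body coverage.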